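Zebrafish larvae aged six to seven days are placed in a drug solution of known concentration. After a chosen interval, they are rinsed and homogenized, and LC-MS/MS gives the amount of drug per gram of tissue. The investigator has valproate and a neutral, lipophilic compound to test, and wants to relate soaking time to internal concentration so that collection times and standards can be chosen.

Let B be the bath concentration and C the internal concentration. Drug enters at rate ku × B and leaves at rate ke × C, giving dC/dt = ku × B − ke × C.

If both coefficients stay fixed, integration from zero gives C = Css × (1 − exp(−ke × t)), where Css = B × ku/ke.

Two consequences follow. First, nothing requires Css to equal B. For mostly ionized valproate, expect only 1–3% of a millimolar bath. Second, a steady rise is guaranteed only while the assumptions hold. These larvae have functioning livers and kidneys, and if ku/ke falls below C/B, they lose drug while still immersed. For valproate, plan on roughly 1 : 3 : 1 at 5 minutes, 1 hour and 18 hours. Assuming accumulation toward the bath can overstate the overnight level more than tenfold.

The procedure follows from this reasoning.

1. Because the curve may turn, sample at 5 and 30 minutes and 1, 3, 8 and 18 hours. Use pools of six or more, repeat on three days, and pilot each compound and dose.
2. Because carryover of 1% of larval volume can match the signal, wash for 15 seconds in 1% bovine serum albumin and include larvae that were merely dipped and washed.
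3. Prepare matrix standards representing 0.1–10% of B for valproate, extending past 100% for the lipophilic compound. Multiply tissue concentration by pooled mass over extract volume to obtain extract concentration.
4. Convert tissue results with µM = (ng/g) / molecular weight, assuming 1 g/mL. Fit a plateau only where the points level off.
5. If they fall, assay the final bath and its pH, score health and seek metabolites, since metabolism is unproven and toxicity may contribute.
6. Measure effects at the same times, because whole-body levels establish neither brain exposure nor response.

The evidence for a decline is limited and inconsistent between laboratories, so confirm the shape in your own larvae.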